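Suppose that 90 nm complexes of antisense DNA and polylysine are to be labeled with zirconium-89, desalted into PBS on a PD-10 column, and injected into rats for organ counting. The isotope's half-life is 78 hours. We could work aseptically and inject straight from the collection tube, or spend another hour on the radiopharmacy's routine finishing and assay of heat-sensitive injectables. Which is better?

Decay is the obvious objection to waiting, but an hour costs less than 1% of this isotope.

More important is that an assembly held together by charge meets a new surface and a new buffer just before use. Such particles stay apart only while they repel one another, so a step meant to purify them can also make them stick.

Desalting into PBS can turn some siRNA/polycation particles into micron-sized aggregates, probably through resin contact and weak repulsion. That is grounds to suspect the DNA complexes too. Injected straight from the tube, any aggregates could lodge in lung capillaries, and we would credit the carrier with an affinity for lung that it lacks.

Take the second route, making sure that the finishing step is passage through a sterile 0.22 µm PVDF filter and that the assay follows it. With the siRNA particles, this restores a single size population at about 80% recovery. For these complexes, rehearse with nonradioactive zirconium, measuring size after labeling, desalting and filtration. Require one population with a polydispersity index below about 0.3, and confirm recovery and DNA retention. Then calculate each rat's injection volume from the concentration measured in the filtrate.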